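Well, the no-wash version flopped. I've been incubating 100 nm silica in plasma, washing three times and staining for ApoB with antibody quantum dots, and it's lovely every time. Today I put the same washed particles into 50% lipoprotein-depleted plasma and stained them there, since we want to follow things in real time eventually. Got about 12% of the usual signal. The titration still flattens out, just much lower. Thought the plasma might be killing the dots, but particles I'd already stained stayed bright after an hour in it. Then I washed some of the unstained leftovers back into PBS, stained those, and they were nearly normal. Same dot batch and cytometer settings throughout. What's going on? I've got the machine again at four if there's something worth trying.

Your assay probably worked. A drop that size is unsurprising in 50% plasma, even when depleted. My best bet is that loosely bound plasma proteins (a soft corona) are covering the ApoB epitopes and coming off when you wash. The lower plateau suggests fewer accessible sites, and recovery in PBS says the ApoB is still there. Your prestained particles show that fluorescence and existing binding survive, but not that new binding can occur.

Masking is still an inference, so two other possibilities are worth checking. Plasma could be impairing the free dots' binding, or residual ApoB could be soaking them up, although simple competition should shift the titration to higher doses rather than lower its plateau.

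For four o'clock, I'd set up these at a dot concentration on the plateau:

- Stain in 0, 5, 10, 25 and 50% depleted plasma to see how accessibility falls.
- Incubate particles at ten times your usual concentration in 50% plasma, then dilute tenfold without spinning and stain. Compare with the 5% tube at matched particle and dot concentrations. Similar signals would show that dilution alone reverses the effect.
- Preincubate dots in 50% plasma for 30 minutes, then dilute into particles in PBS, alongside fresh dots at the same final plasma percentage. Extra loss points to lasting blockage of the dots.
- Try five times more dots in 50% plasma, with a matching particle-free blank. A substantial rescue favours competition, while little change favours masking.
- Start one 50% tube now, since a long incubation will show whether binding is just slower.

If time is short, prioritise the last two, with your usual PBS control. Keep the scatter gate fixed and check plasma alone, because extra background events can drag the median down. Match final particle concentration and flow rate too, since an ordinary cytometer detects 100 nm silica as a swarm, with each event summing many particles.

Competition calls for more thoroughly depleted plasma, and blocked dots for a dye-labelled antibody. For masking, you could try a labelled Fab or another ApoB epitope, though these may be screened too. Timed aliquots with a quick wash are a fallback for tracking retained ApoB, but will overstate its accessibility. If masking holds up, that 12% is a useful result, because it reflects how little ApoB your probe can actually reach in plasma. Carry on without washing as long as the signal clears the blank of plasma plus dots, and report both background-subtracted plateaus.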